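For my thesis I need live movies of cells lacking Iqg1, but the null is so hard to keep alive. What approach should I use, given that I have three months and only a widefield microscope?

Use an auxin-inducible degron, so the cells stay healthy until you film them. Assuming this is budding yeast, tag Iqg1 at its own locus in a strain expressing OsTIR1(F74G), and deplete with 1 to 5 µM 5-Ph-IAA. This version leaks less than standard TIR1, though that also works, with about 500 µM IAA. Check that the tagged strain grows normally without auxin and fails with it, and confirm depletion by western blot.

Widefield is fine for this. Add Myo1-GFP for the ring and a red spindle marker for timing. Arrest in G1 with alpha factor, add auxin 30 minutes before release, and keep it present so you catch the first division without Iqg1. Image in synthetic medium on concanavalin A coated glass, taking about five z-slices every two to three minutes with low light. Film a solvent-only control and an auxin-treated strain lacking TIR1 too.

Allow a month for strains, two weeks for validation and the rest for movies. Requesting a published degron strain now could save weeks.

Build a GAL1 promoter shutoff in parallel as insurance, although depletion in glucose is slower. If your committee wants the true null, sporulate a heterozygous diploid and film the germinating spores, identifying nulls by a fluorescent marker in the deletion cassette. For null colonies, try dissecting onto synthetic complete plates at 25°C, since rich medium can kill spores of another cytokinesis mutant, hof1Δ in W303. This may not carry over to iqg1Δ, so dissect onto YPD alongside, and keep any survivors on whichever works better.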